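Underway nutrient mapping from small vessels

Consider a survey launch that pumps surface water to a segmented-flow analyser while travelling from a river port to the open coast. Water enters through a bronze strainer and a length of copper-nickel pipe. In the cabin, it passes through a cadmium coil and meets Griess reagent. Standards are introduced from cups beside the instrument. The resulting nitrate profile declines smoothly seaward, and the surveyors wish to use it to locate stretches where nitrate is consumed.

The supply plumbing must be treated as part of the assay. Bronze and copper-nickel release copper, just as an antifouling screen on a moored instrument does. Chloride and thiols in estuarine water appear to stabilise it as Cu(I), which is believed to decompose the diazonium intermediate before dye can form. Copper at an intake can remove from about a fifth to nearly all of the signal. The loss tends to increase with salinity, so it can imitate consumption along an estuary. The mechanism remains inferred, and the size of the effect in a particular pipe must be measured.

Ordinary quality control misses this error. Standards in cups never enter the pipe, and clean solutions sent through it lack the necessary thiols. Cu(II) spikes are equally uninformative because cadmium systems tolerate that form. Any copper coating on the coil is protected by the more readily corroded cadmium and says nothing about copper upstream.

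A reliable survey is prepared in five steps.

1. Install a dedicated plastic line with a plastic strainer and a 0.45 µm polyethersulfone filter in a plastic holder. Position it away from copper hull paint. This is the most important measure, as masking additives and chloride-free reagents are unproven.
2. Replace filters regularly, and establish the interval under local conditions.
3. To assess the original supply, pass the same fresh water through both lines at stations spanning the salinity range. Use replicates and realistic residence times. Calculate percentage bias as 100 × (original/plastic − 1), and compare it with the variation among replicates.
4. Check removable metal parts with nitrate in artificial seawater containing 8 mg/L glutathione, again using plastic as the reference.
5. During surveys, collect bottles clear of the hull and match them to the underway readings, allowing for travel time through the line. Look for a deficit related to salinity.

If the original supply proves biased, repeat the transect, because uniform rescaling cannot restore the profile's shape.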